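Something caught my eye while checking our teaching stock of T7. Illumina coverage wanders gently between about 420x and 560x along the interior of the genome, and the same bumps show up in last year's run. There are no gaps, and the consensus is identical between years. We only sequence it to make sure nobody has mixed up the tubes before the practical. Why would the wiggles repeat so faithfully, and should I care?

Those wiggles are normal, and you needn't worry about them. They repeat because coverage bias depends largely on sequence. Local GC content affects amplification, and fragmentation, particularly with transposases or other enzymes, favours some sites over others. Put the same genome through a similar library preparation and you get the same hills and valleys. Your range is only about 15% either side of the average, which is quite even.

For catching tube mix-ups, the evidence that matters is the gap-free coverage and identical consensus. Provided you have matched that consensus to the T7 reference at some point, and the great majority of reads map to it, the stock is what the label says. A little E. coli DNA among the leftover reads is unremarkable.

You may see a sharper change in depth at the very ends, because T7 has 160 bp direct terminal repeats and library methods differ in how well they capture ends. That is expected too. Save this year's plot with the stock record and go ahead with the practical.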